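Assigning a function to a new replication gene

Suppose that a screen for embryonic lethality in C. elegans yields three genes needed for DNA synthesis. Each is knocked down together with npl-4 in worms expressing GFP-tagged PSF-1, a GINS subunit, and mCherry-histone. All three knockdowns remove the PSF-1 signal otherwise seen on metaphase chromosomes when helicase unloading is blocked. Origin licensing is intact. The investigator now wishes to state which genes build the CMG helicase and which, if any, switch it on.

Metaphase images cannot sort these genes. An empty metaphase plate can follow either a failure to build CMG or a failure to activate it, as happens without SLD-2. The two defects differ earlier, just after meiosis II, when both prolong chromosome condensation but only an activation defect leaves GINS bound.

1. Knock down each gene alone, leaving npl-4 intact.
2. Prepare untreated, dnsn-1 RNAi and mcm-10 deletion embryos as standards for normal initiation, failed assembly and slow activation.
3. Record the female pronucleus from the end of meiosis II until its chromosomes disperse.
4. Score the time to decondensation and the chromosomal PSF-1 signal relative to nucleoplasm, taking cutoffs from the standards.

A delay without chromosomal PSF-1 indicates failed assembly, as long as licensing and nuclear PSF-1 are normal. A delay with persistent PSF-1 points to failed activation, and calls for a check that CDC-45 is also bound.

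Normal timing does not clear a gene, since knockdown may be incomplete or its function redundant. A protein essential for assembly may also have a later role that this test cannot reveal.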